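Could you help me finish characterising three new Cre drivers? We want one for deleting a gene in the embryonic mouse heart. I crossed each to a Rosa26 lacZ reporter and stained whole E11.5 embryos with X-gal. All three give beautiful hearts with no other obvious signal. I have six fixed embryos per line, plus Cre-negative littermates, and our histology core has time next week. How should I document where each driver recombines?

The main gap is the liver. Staining there can escape notice in an intact embryo that looks perfectly clean, probably because the organ has its own colour and is tucked directly below the heart. Plan on sections before declaring it unlabelled.

1. Photograph every embryo first, giving heart and liver separate scores. Keep the liver negatives provisional.

2. Take embryos from all three lines, including the best-looking ones. With a larger collection, you would begin with heart-positive drivers and those whose regulatory elements are accessible in fetal liver.

3. Write "no xylene" on the request and speak to the core, because routine processing usually includes it and it can dissolve your stain. Starting from 70% ethanol, ask for 80%, 95% and three changes of 100% ethanol, followed by paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0. Each bath lasts 20 minutes. It is prudent to leave xylene out of dewaxing and mounting as well.

4. Request 5 µm sections spanning heart and liver. Use bright field without counterstain to find the blue, and haematoxylin and eosin on adjacent sections to identify the tissue.

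5. Compare the sectioned hearts with your photographs. If their stain has gone, a blank liver tells you nothing.

6. Accept liver labelling when it lies inside cells on at least two sections and the Cre-negative littermate lacks it. Inspect the round, dark erythroblasts in the sinusoids, since recombination may involve blood cells without involving hepatocytes.

7. If a new domain appears, cut more embryos from that line. Report positives over scorable embryos and how they were examined, describing unsectioned negatives as "not detected in whole mount".

The evidence for this blind spot is limited and comes from enhancer reporters, so I cannot say how likely your lines are to be affected. Comparing your two sets of scores will show you. Cardiac recombination stands either way.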